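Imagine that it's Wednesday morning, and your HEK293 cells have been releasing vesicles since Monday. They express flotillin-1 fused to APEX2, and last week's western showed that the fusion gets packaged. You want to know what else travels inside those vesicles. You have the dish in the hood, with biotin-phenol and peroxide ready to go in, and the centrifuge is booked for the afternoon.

Use the centrifuge first. Add those reagents now, and you can get beautifully labelled cells but blank vesicles, enzyme and all. We suspect dilution, though that isn't settled, and collecting them afterwards won't help. So remove the medium, clear it, concentrate it about tenfold and pellet the vesicles with polymer. Give that intact pellet 500 micromolar biotin-phenol for thirty minutes, then one millimolar peroxide for one minute, and quench before lysing. The evidence is limited, so check against a pellet without peroxide. Your cell lane cannot vouch for your vesicles.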